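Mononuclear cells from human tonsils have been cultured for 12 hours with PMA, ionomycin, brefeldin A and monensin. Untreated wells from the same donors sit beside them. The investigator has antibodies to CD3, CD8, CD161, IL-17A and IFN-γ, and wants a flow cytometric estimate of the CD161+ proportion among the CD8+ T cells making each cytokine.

A positive event arises when enough antibody reaches its target to lift a cell above the gate. Let S be a cell's surface CD161 and I its intracellular CD161. An intact cell exposes only S. PMA/ionomycin sharply reduces S, apparently by transferring protein to I, so the treatment that reveals cytokine production also pushes cells below the CD161 gate.

Suppose N cells make a cytokine, P of them contain CD161, and a fraction m of those are missed at the surface. The measured proportion is P(1 − m)/N. Missed cells leave the numerator but remain in the denominator, making the estimate too low.

Reducing m requires giving the antibody access to I. It follows that CD161 should be stained after permeabilization, using a clone that tolerates the treatment. DX12 does so with a Foxp3/transcription factor buffer set, while other combinations need testing.

Therefore, treat both sets of tonsil wells with viability dye, label surface CD3 and CD8, fix, permeabilize and block Fc receptors. Apply DX12, anti-IL-17A and anti-IFN-γ together in permeabilization buffer for 30 minutes at 4°C. Acquire after two washes in that buffer. Draw gates from permeabilized fluorescence-minus-one controls, confirm that an internal negative population stays negative, and divide CD161+ producers by N for each cytokine.

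The same reasoning supplies a check, which matters because m is not well known. Run both staining orders on a few tonsils and compute R, the stimulated CD161+ frequency over the untreated frequency. Access to I should bring R closer to one. Persistently low R calls for examining death and shortening stimulation. Untreated cells should read similarly both ways, with a loss after permeabilization suggesting epitope damage and a gain suggesting background or preexisting I.

Finally, the readout represents S and I combined. Recovery may be partial, and I may include newly made, trapped protein, so original CD161 status requires sorting before stimulation.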